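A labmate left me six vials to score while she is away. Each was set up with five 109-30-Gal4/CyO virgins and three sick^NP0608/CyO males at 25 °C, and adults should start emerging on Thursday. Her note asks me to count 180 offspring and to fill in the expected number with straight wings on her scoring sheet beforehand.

My reflex is to write 60, since CyO homozygotes die and one of the three remaining classes has straight wings. But that requires the two nonbalancer chromosomes to complement, so I need to ask where the driver sits.

It sits in *sickie*, the very gene abbreviated *sick* on the fathers' label. The 109-30-Gal4 insertion fails to complement the lethal sick^NP0608 allele, so I am really crossing two balanced *sick* mutants. **I will enter about zero straight-winged adults and about 180 curly ones.**

The count is still worth doing, because I know of no progeny numbers or lethal stage for this combination, and a few flies might survive. If I find none, 3/n gives an approximate 95% upper limit of 3/180, or 1.7%. If I find some, I will check for weak curling or nonvirgin mothers before accepting them.

I will also tell her that more vials won't help. If she wants to compare expression patterns, each line should go to a reporter in its own cross.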